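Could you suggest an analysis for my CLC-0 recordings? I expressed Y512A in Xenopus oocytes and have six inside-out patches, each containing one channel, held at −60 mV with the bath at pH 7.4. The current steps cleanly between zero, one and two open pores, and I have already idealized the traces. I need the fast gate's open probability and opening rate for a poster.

First remove the slow-gate closures, which remain frequent in Y512A under your conditions. Some last under 200 ms and resemble fast closures, so deleting only visible gaps leaves both estimates too low.

Plot cumulative zero-current durations semilogarithmically and fit the initial straight portion for τ₀. Discard every zero-current event exceeding 5τ₀, about 50 ms, including its time and both bordering transitions. From the remaining level times T and transition counts N, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) and α = (N₀₁ + N₁₂)/(2T₀ + T₁). For future patches, C212S is a much cleaner background.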